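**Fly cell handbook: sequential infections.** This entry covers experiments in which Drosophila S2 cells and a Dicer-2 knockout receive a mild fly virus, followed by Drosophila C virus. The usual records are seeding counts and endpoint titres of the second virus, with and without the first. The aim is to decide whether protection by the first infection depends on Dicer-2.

1. Carry both lines to harvest day with only the mild virus. It may kill cells lacking RNA interference, which seeding counts and challenge-only controls cannot reveal.
2. Inspect them and calculate 100 × infected MTT signal / mock signal per line. The limited evidence comes from mosquito cells, so check yours directly.
3. Judge Dicer-2 only if both lines remain comparably healthy. Otherwise, record "unresolved" rather than "dispensable", because dying knockouts can yield little virus even when their protection is gone.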